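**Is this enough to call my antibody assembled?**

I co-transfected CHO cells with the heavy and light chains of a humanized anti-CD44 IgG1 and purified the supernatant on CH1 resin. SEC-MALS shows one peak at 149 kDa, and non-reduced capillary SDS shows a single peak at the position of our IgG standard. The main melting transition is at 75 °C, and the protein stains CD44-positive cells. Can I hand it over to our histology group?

**Best answer**

The customary approach is to infer assembly from affinity capture, size and stability, and its weakness is that a wrongly paired molecule can share all three. That matters for recombinant Fab. Some humanized heavy chains slip past the chaperone BiP and leave the cell as disulfide-linked pairs with no light chain. Two VH-CH1 fragments weigh about 50 kDa, just as Fab does, and they also bind CH1 resin and melt at a similar temperature. Distinguishing those products calls for non-reduced intact mass spectrometry.

You made full-length IgG, though, so size does answer the question. Two complete heavy chains without light chains come to roughly 100 kDa, which non-reduced capillary SDS readily separates from the 150 kDa antibody. Your trace has only the IgG peak, and light scattering agrees with it.

Go ahead and report assembled IgG, taking the purity from the integrated capillary trace. Determine the concentration from A280 and the calculated extinction coefficient, then make aliquots. The histology group can titrate it on positive and negative control tissue as they normally would.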